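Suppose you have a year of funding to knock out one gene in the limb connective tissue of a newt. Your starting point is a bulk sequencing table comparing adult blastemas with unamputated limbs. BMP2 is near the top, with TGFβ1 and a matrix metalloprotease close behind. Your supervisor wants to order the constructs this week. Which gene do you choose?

First find out whether red cells carry those transcripts. Newt erythrocytes have nuclei, express these genes and pile up in blastema vessels, so your table could reflect blood, and your knockout could miss the source entirely. Assay whole blood, then purified erythrocytes if it is positive. Hybridize sections from the same stage, and look for signal inside vessels. Choose a gene you can actually see expressed in connective tissue, remembering that the red cell signal might matter too. This comes from one species, and other labs report mixed results, so check your own newts.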